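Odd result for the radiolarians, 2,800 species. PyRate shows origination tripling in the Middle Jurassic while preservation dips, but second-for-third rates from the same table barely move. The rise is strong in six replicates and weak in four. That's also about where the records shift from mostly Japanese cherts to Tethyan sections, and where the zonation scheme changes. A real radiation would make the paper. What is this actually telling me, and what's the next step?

Most likely you're seeing the change in the record, and I wouldn't claim a radiation yet. A new region and zonation bring a batch of new names, which PyRate reads as originations because its preservation model has no geography. The flat second-for-third rates and the split between replicates both add doubt, although coarse bins can blunt a real pulse.

I'd work through it in this order.

1. Run the Japanese and Tethyan records separately, which is the most telling test. A rise within a region sampled on both sides of the transition supports a radiation, whereas one seen only after pooling points to the handover. Ignore the spike at the start of either regional series.

2. List the species originating in the peak by source publication. If a few monographs supply most of them, reconcile synonyms and rerun without each in turn. A simultaneous extinction spike suggests renaming. Check lithology too, since well-preserved limestone faunas yield species unrecognizable in chert.

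3. Check whether first appearances pile up in the first zone of the new scheme. If so, recalibrate both schemes to one timescale and rerun at a common resolution. Zones are themselves defined by radiolarians, so some clustering is built in.

4. Run second chains on one strong and one weak replicate, aiming for effective sample sizes above 200, and compare preservation rates as well as origination. Disagreement on identical ages means poor mixing and usually calls for longer runs. If each repeats its own result, the rise depends on the age draws, so tighten the dates and report all replicates. Use -qShift with a boundary at the transition, plus -mG if you're on the default Metropolis-Hastings sampler. With the Gibbs sampler, -mG can leave chains on large datasets looking stable at very different preservation rates. In that case, omit it unless long independent runs agree, and state that the model ignores preservation differences among lineages.

I'd believe the radiation if it survives within one region, with harmonized names, in most converged replicates. If regional overlap is too thin to test that, simulate constant origination with your sampling pattern and see whether the handover alone triples the estimate.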